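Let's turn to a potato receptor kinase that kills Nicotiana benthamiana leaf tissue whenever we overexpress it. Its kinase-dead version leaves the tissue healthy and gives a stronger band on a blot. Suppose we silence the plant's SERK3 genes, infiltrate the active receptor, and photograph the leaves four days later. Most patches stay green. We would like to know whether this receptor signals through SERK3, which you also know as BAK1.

A patch dies when enough receptor accumulates and that receptor signals. Silencing could interfere with either requirement. You might dismiss the first, since the kinase-dead protein accumulates so well. But a partner can support accumulation independently of catalysis. SOBIR1 becomes more abundant when its own kinase is disabled, yet scarcer when BAK1 is silenced, for reasons that remain unproven.

So harvest at about 40 hours, before collapse, and immunoprecipitate our receptor from equal total protein. If there is less after silencing, those green patches are ambiguous.

Now take unsilenced plants. Co-express the receptor with a neutral control, wild-type BAK1, or untagged BAK1 D416N or C408Y. These dominant-negative variants compete with the native co-receptor. Check that receptor levels match, and adjust the inoculum if they don't.

Pull down the receptor and stain the gel with Pro-Q Diamond, followed by Sypro Ruby. Divide the first intensity by the second, calling the neutral control 100%. If the variants give less death and less phosphate per receptor than wild-type BAK1, you have evidence for a signalling role.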